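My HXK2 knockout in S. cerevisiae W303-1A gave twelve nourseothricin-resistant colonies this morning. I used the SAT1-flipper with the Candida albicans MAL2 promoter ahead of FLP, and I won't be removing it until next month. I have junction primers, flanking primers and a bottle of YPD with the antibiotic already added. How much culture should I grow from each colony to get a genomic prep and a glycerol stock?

Start with one agar patch of about 2 × 2 cm per clone, and leave that bottle on the shelf. Nourseothricin broth gives poor growth of W303 carrying this flipper, so a thin culture would tell you little about your knockout. Selective plates do support it.

Today, streak the twelve candidates and W303-1A on YPD plates containing 10 or 75 µg/mL nourseothricin. Give them two to three days at 28–30 °C, and continue at a concentration where only the transformants grow well. Patch one colony from each onto that medium. A day or two later, scrape part into water for your prep and part into 15% glycerol for −80 °C.

Check both junctions, then use your flanking primers to look for the shorter band left by excision. Next month, wake the stock on a selective plate.

Avoid expanding in plain YPD, where cells that lose the cassette can multiply. Glucose does not keep this promoter reliably off. That leak probably explains the broth problem too, although the link has not been tested.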